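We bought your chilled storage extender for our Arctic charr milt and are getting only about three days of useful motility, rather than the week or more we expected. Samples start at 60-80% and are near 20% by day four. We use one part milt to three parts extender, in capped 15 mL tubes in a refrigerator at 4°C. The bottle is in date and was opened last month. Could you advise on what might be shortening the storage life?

The most likely cause is lack of oxygen. Sperm keep respiring at 4°C, and in a capped 15 mL tube they settle beneath a deep column of liquid with little gas exchange.

1. Store the diluted milt only 2 to 4 mm deep, in a culture flask laid flat or a bag inflated with air or oxygen. Renew the gas and swirl gently every day.
2. Urine or water picked up at stripping shortens storage life, and a start of 60% may reflect this. Dry the vent, discard the first drops, dilute promptly and keep males separate, storing the best samples longest. If you cannot keep urine out, try collecting straight into a measured volume of cold extender and topping up to 1:3, so that the urine is diluted at once. The benefit in charr is uncertain, so compare both ways on the same males.
3. Bacteria can come from the milt or an opened bottle. Look for cloudiness in the bottle, or odour and bacteria in day-three samples. Use clean aliquots and, if the extender contains no antibiotics, add penicillin at 100 IU/mL and streptomycin at 100 µg/mL.
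4. Refrigerators often run warmer than their setting. Measure beside the samples and aim for 1 to 3°C without freezing.

To check, split milt from three males between your usual tube and a shallow layer, keeping the 1:3 dilution, and score both on days two, four and seven. If only the shallow samples hold up, oxygen was the problem. If both decline, try an unopened bottle and send us the lot number and results. Until then, use the milt within two days.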